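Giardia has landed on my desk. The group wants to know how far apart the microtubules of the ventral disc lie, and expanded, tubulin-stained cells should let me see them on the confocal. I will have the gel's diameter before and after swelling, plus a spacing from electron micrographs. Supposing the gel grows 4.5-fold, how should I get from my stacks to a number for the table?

My instinct is to multiply the EM spacing by 4.5 and look there. But structures don't all match the gel. In procyclic Trypanosoma brucei expanded by formaldehyde/acrylamide U-ExM, corset microtubules near the coverslip lie about a quarter farther apart than that sum predicts, while cell length and axoneme diameter scale as expected. For Giardia I should assume neither a match nor the same excess. A tight search could miss the period, and correct cell lengths wouldn't warn me.

So the images must supply the number. I'll start with 50 nm pixels and 100 nm z-steps, then average-project about ten patches of disc lying parallel to the image plane. I'll Fourier-transform each, look over the whole spectrum and take the strongest periodic band. Spacing is one over its frequency. Inverse-transformed, that band should give back most of the stripes, and the remainder should not.

A native distance would need an independent reference for the disc itself. My table will give the measured spacing in expanded nanometres, with the gel factor in the next column.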